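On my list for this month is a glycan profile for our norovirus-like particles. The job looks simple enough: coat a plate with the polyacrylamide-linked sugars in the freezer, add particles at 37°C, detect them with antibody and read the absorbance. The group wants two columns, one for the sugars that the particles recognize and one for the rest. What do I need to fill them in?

A blank well does not establish non-recognition. Particles of one canine norovirus strain can bind a glycan on human serum albumin yet miss it on polyacrylamide. In a few experiments, they also bind weakly at 4°C to glycans negative at 37°C. I shouldn't assume the carriers are interchangeable for ours. So I'll screen on both, repeat negatives at 4°C and cross-check the pattern on phenotyped saliva. Each hit gets its carrier and temperature, and my second column will be headed "no binding detected", with the conjugates and temperatures listed.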